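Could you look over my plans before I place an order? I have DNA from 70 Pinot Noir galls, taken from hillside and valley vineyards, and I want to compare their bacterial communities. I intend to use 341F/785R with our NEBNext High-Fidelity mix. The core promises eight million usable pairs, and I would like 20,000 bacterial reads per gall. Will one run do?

It might, but with those primers roughly 80–90% of your reads could be grape chloroplast.

Align the reverse primer to the host's organelle genes and make it finish on a conserved bacterial base that chloroplast doesn't share. This can take chloroplast close to zero without a blocker. Check database coverage too, since you will probably sacrifice Cyanobacteria and parts of a few other phyla.

Above all, put a phosphorothioate bond between the two bases at the 3′ end in your first order, or replace your mix with non-proofreading Taq. Your enzyme proofreads, so assume it will remove an exposed mismatch and undo the benefit. Suppression without protection is possible with that mix, but it is unexplained and I wouldn't depend on it.

Because labs have had mixed results, try both primer versions on a few galls from each vineyard and count each organelle separately. If chloroplast all but disappears, and only then, pencil in 30–90% bacterial reads and a mainly mitochondrial remainder.

At 30%, with a 1.5-fold allowance for uneven pooling, you can fit 8,000,000 × 0.3 / (20,000 × 1.5) = 80 samples. Substitute your worst pilot fraction before booking.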